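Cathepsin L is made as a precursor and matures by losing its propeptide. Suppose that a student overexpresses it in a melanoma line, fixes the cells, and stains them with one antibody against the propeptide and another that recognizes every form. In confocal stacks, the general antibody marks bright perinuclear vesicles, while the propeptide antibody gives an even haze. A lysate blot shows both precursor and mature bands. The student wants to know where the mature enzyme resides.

An epitope exposed on a denaturing blot can be hidden in fixed cells by folding or a binding partner. Vesicles holding only precursor may therefore lack propeptide staining, and subtracting one stain from the other would misidentify their contents as mature enzyme.

The essential control is a line with precursor but no detectable mature band on a reducing blot. Inhibitor treatment qualifies only if the blot confirms it, because cleavage may continue. Stain and image both lines identically with both antibodies. In summed stacks, measure each stain's punctateness as 100 × standard deviation / mean cytoplasmic intensity, excluding the nucleus. Also calculate its three-dimensional Pearson correlation with a vesicle marker. Compare the gap between antibodies across lines, using at least three independent cultures.

If the gap persists in the control, or no control exists, leave the form unassigned. A gap seen only alongside cleavage supports mature enzyme, which blotting isolated vesicles can confirm. Evidence for masking is indirect and limited, so also check for off-target staining in knockout cells.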